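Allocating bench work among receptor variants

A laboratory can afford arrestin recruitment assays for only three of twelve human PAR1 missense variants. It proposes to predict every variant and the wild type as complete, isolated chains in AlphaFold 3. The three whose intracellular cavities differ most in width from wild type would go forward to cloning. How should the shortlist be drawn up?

Establish what the cavities contain before ranking them. AlphaFold 3 frequently folds isolated human PAR1's disordered C-terminal tail into this site, so a ranking could partly reflect tail placement. Inspect about 25 models per sequence. If tails enter, repeat the same seeds with sequences ending at residue 390, since removing atoms afterward changes no widths. Compare the width distributions from both inputs, finishing with 100 models each. If any distribution shifts, record the shift and select the three variants using that same truncation for all thirteen receptors.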